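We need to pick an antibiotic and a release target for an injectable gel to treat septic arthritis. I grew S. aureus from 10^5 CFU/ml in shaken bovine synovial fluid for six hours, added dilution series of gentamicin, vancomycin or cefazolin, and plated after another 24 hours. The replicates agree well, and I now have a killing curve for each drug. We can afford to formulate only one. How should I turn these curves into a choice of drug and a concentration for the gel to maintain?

Before committing, find out which aggregate size your curves describe, and test the other size too. Six hours usually produces 5–30 µm aggregates, whereas visible clumps develop by about nine. Your gel could meet either in a joint. Clumps may change the required concentration or the drug ranking, and close replicates at one dosing time cannot reveal that.

1. Set your sizes. If you can obtain aspirates, inspect them whole, then measure the widest spans of SYTO 9-stained aggregates by confocal microscopy. Otherwise, use 5–30 µm and visible clumps. That microscopic range rests on thin evidence and is not a clinical limit.

2. Check your timing, because results conflict between labs and clumping sometimes starts within 1–2 hours. Image each isolate and fluid lot in your assay vessel before, at and after six hours, using your current inoculum at 37°C and 200 rpm.

3. Treat one set when most cells are in microscopic aggregates with nothing visible, restarting with a shorter incubation if it has clumped. Treat the other once clumps show. Judge readiness by size alone, and add double-strength drug in an equal volume of synovial fluid.

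4. Count spare wells at each dosing time after 5 minutes of bath sonication and 30 minutes in 100 µg/ml proteinase K at 37°C. Verify dispersal by Gram stain and counts against a resazurin standard curve.

5. Include broth and synovial fluid dosed at inoculation, both matched to those loads, so that extra cells are not mistaken for a size effect.

6. After 24 hours, spin the plates and read MICs. Disperse and plate to find the lowest concentration leaving no more than 0.1% of the dosing load.

For each drug, take the higher killing concentration from the two sizes as a provisional release target. Favour the candidate whose target the gel can sustain at a level joint tissue tolerates, then retest the finished gel against both sizes. Implant-attached biofilm would need its own model.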